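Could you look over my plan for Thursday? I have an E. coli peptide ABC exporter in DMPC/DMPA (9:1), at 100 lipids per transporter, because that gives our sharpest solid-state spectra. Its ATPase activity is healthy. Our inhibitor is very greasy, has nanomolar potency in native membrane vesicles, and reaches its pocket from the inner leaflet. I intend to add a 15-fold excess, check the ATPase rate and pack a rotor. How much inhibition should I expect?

My provisional expectation is a rate close to your solvent control. A compound that travels through the membrane can need something like 30 times the dose in DMPC/DMPA that it needs in native-like lipids. Being greasy does not guarantee that it gets in among those chains. Hold off on the rotor and do the following.

1. Make a second reconstitution in POPE/POPG (4:1), also at 100 lipids per transporter. This resembles your protein's home membrane and is the change most likely to matter.

2. Test both preparations at 1, 3, 10, 30, 100 and 300 inhibitors per transporter. Keep the top point, since DMPC/DMPA may show little below it. Give every tube an hour at room temperature, and divide each rate by the solvent-only rate for its own lipids.

3. Work out how much of the membrane could be drug. For an excess R, your maximum mole fraction is R/(R + 100), which is 13% at 15-fold and 75% at 300-fold. Inhibition at 75% might just be aggregation or bilayer disruption, so I would switch lipids before raising the dose.

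4. If the curves separate, hydrate protein-free vesicles of each mixture in heavy water, with about one drug per five lipids. Run proton magic-angle-spinning NOESY with 50 to 400 ms mixing. Fainter drug-to-chain cross peaks would point toward poorer penetration, though differences in motion also change them.

5. Pack the rotor using whichever lipids allow low-dose inhibition, at the ratio you verified. Check that basal activity and the fingerprint survive the switch, and collect a new drug-free reference, since lipids can shift signals themselves. Matching fingerprints do not imply matching sensitivity.

Trust your curves over my factor of 30, which rests on little evidence. Poor penetration is only a plausible cause, and we don't know whether headgroups, chain length or saturation matter most.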